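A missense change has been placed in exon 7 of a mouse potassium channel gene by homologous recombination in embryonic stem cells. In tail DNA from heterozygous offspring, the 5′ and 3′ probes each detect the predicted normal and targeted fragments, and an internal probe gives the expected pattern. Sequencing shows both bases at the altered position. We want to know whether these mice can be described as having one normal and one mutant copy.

A Southern fragment's size reports only the distance between two restriction sites. Call the normal segment N and the mutant segment M. Replacement gives M/N. A tandem duplication reaching beyond those sites gives MN/N. Both contain the same fragments and bases, so these results cannot separate them.

The counts do differ. M/N has two copies at 1:1 normal to mutant, while MN/N has three at 2:1. Sanger peaks are too rough for counting, so use digital PCR on a shared sequence beside the mutation. Dividing by an unlinked reference cancels DNA input, and wild type sets the scale at two:

Copies = 2 × (target/reference in carrier) ÷ (target/reference in wild type).

Two supports replacement. Three calls for genome sequencing to map the extra copy.

Removing the untargeted chromosome gives a second test, because M/M lacks normal sequence whereas MN/MN keeps it. Until either test supports replacement, say only that the mutation is present and the fragments are consistent with correct targeting.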